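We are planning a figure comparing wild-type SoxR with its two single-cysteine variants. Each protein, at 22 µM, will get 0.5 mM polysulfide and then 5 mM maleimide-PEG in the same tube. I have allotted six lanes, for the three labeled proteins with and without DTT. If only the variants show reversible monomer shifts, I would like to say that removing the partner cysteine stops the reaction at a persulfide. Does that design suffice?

All six of your lanes contain PEG reagent. After polysulfide, these variants run partly or fully as dimers, and labeling replaces that band with a DTT-reversible monomer. Wild type forms an internal sulfur bridge and resists labeling, so your figure could look convincing while omitting the dimers.

Make it nine lanes by adding each treated protein unlabeled, and keep the samples unboiled and the gel non-reducing. One suspicion is that labeling snaps a bridge between subunits, though I wouldn't bet on that over persulfides linking during gel preparation, or your leftover polysulfide opening a disulfide.

My first try would be to repeat after desalting, including a PEG-free aliquot with N-ethylmaleimide in its loading buffer. If the dimer outlasts both and still gives way to PEG, make your initial crosslinking estimate from the unlabeled lane. If the quench erases it, you need acid-quenched intact LC-MS before claiming it existed in solution. Meanwhile, drop "stops at a persulfide" and describe a reducible adduct that fits either a persulfide or a labile bridge.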